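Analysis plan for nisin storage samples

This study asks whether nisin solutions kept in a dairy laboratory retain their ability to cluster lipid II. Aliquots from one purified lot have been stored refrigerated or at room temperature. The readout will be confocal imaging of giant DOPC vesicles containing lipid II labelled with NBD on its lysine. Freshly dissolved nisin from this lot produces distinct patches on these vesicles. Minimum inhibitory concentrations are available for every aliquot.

**Probe.** We will retain the lysine-labelled probe. That position can give false negatives with ligands that engage the pentapeptide, and an uncharacterised ligand would warrant a dye at the end of the tail and confirmation with native lipid II. Here, fresh nisin, which binds the pyrophosphate, already clusters this very probe. The dye therefore does not mask the activity we are following.

**Preparation.** Each session will use one batch of DOPC vesicles, electroformed in 300 mM sucrose with about 0.4 mol% probe. Vesicles will be added to nisin in 300 mM glucose on BSA-coated slides. Every aliquot will be tested over the same dilution series, spanning the minimum inhibitory concentration of fresh material.

**Controls.** Untreated vesicles and freshly dissolved nisin will be included each time. We will repeat any session in which untreated vesicles are patchy or fresh nisin fails to produce patches.

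**Acquisition.** NBD will be excited at 488 nm, with incubation time, laser power and detector gain held constant.

**Scoring.** An observer unaware of storage history will classify each vesicle as patchy or uniform. For each concentration, we will divide the number of patchy vesicles by the number scored. Independent vesicle preparations will serve as replicates.

**Interpretation.** If a stored aliquot requires a higher nominal concentration than fresh nisin to produce patches, we will report reduced clustering activity. If it produces none while the fresh control works, we will report no detectable activity over the tested range. Onset concentrations will be presented beside the inhibitory concentrations.

**Scope.** Conclusions will concern lipid II clustering in DOPC, with no inference about oligomerisation or killing. Any extension to bacterial membranes will first require repetition in 1:1 DOPC/DOPG, with and without 1 mM calcium.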